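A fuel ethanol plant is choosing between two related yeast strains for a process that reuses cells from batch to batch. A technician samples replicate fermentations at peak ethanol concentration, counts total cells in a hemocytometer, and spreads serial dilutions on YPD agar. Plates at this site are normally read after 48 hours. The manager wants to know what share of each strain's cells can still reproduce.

Recount the plates daily until both strains stop adding colonies, and compare only those final totals.

The reason follows from how a count arises. Suppose you spread N cells, of which a fraction s can form colonies. Each must first recover from ethanol stress and then grow to visible size. If F(t) is the share of eventual colonies visible at time t, the expected count is

C(t) = N × s × F(t).

For equal numbers plated, strains A and B therefore give

C_A/C_B = (s_A/s_B) × (F_A/F_B).

Reading both at 48 hours equalizes t, but F can differ even between close relatives. A slow strain can thus look worse while surviving far better, and replicates repeat the error. At the plateau, both F values approach one, leaving s = C/N.

To get there, protect the agar from drying, dot each new colony, and require two consecutive days without additions. Budget at least five days. That timing is borrowed from limited bacterial evidence, so let the yeast counts set the actual endpoint.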